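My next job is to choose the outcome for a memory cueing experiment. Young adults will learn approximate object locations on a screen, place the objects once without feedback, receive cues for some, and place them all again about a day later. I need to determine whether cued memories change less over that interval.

The natural first try is delayed error minus baseline error. But an answer could circle the target without changing that score at all. And people hold on to their misplacements: about three quarters of delayed answers are nearer their own baseline than the truth.

I therefore need the straight-line distance from each object's pre-cue placement to its delayed one. After removing wild baseline guesses and matching conditions on baseline error, I'll compare that distance as my primary outcome, reporting distance from the target alongside it for accuracy.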